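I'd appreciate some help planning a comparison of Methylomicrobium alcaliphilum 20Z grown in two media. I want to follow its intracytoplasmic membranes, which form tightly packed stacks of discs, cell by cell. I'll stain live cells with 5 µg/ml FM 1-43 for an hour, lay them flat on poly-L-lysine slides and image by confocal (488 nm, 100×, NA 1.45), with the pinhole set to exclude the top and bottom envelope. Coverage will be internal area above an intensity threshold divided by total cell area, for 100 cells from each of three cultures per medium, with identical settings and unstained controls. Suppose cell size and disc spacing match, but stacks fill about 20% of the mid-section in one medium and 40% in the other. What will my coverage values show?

FM 1-43 fluoresces brightly in lipid, and your objective resolves roughly 200 nm, so each stack of closely spaced discs appears as one bright patch. That suits your measurement, since you want the area occupied by whole stacks. Blur and threshold choice will shift the patch edges, probably outward, but matching cell size and disc spacing give similar stack brightness and edge behaviour in both media. Erasing a twofold difference would take a much stronger, unequal bias.

Your coverage values should therefore be clearly higher in the 40% medium, roughly double, although they won't be exactly 20% and 40%. Individual cells will overlap, but the three culture means per medium should separate well.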